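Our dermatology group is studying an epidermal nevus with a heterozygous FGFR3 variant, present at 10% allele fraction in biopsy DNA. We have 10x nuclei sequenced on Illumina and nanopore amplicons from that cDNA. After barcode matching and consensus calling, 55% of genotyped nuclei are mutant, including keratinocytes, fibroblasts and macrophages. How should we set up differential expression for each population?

Your 55% is far above what a 10% allele fraction predicts. With n molecules per genotyped nucleus, expect 2 × 0.10 × mean(1 − 0.5^n), or 10% to 20%. Better FGFR3 capture in keratinocytes could raise that, but spurious molecules could too, and consensus does not eliminate them.

Treat your present calls as permissive. Make a strict version by repeating the genotyping with only those reads whose barcode and UMI occur together in Illumina reads assigned to FGFR3. If a large unexplained excess persists, increase the required read and UMI support. No universal cutoff is established.

Only populations supported by the strict version should enter differential expression, and those with few genotypes remain undetermined. Inside each supported population, use permissive labels to gain power, checking that the changes point the same way with strict labels.

If fibroblasts or macrophages still appear mutant, examine their DNA before excluding them, since an early mutation can span germ layers. The same caution applies to microglia in cortical dysplasia, whose carrier status labs still debate.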